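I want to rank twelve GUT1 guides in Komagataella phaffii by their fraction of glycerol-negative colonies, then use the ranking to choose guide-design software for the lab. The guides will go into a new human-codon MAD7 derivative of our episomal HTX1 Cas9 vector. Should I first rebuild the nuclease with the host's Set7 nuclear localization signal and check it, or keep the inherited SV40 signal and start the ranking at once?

The usual move would be to keep SV40 and blame low scores on the guides, but human-codon MAD7 with SV40 gives few or no GUT1 mutants in this system. I'd be ranking near-zero counts and could reject perfectly good software. The same gene edits far better with Set7, so the rebuild comes first.

I'll put Set7 on the C-terminus in place of SV40 and use Inscripta's E. coli scaffold. The coding sequence also affects my scores, since human optimizations with Set7 edit from about a fifth to nine-tenths of colonies. I'll copy a validated one exactly, without vendor reoptimization, or compare several if I can't obtain one.

Then I'll transform 100 ng of each tagged version side by side, using one proven guide with a TTTN PAM. I'll score about 40 random colonies each for poor growth on 1% glycerol minimal plates and normal growth on YPD. If both are low, I'll examine the coding sequence, scaffold and guide expression. Once the Set7 build edits well, all twelve guides go into that backbone.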